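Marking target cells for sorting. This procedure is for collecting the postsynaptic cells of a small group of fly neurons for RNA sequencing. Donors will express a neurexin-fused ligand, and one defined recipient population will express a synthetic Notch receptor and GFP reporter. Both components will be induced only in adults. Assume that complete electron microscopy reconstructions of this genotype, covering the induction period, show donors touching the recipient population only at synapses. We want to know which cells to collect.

The usual approach is to confirm ligand expression and accept reporter-positive cells as partners, and its flaw is that contact need not mean a synapse. In the antennal lobe, overexpressed neurexin fusions can label non-partners. Labs disagree in their results, so circuits with incidental contacts need their own test against known non-partners.

Here, every contact between donors and recipients is synaptic. The receptor requires contact, so neither the position nor the amount of ligand gives it a nonsynaptic cell to label.

1. Use the reconstructed genotype and induction window, because the anatomical evidence applies to those conditions.
2. Stain a few brains for ligand and receptor to confirm that both are expressed.
3. Process driverless flies in parallel, since reporters can leak without ligand.
4. Dissociate the brains and set the GFP gate above that control, to exclude background cells.
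5. Leave GFP-negative cells unclassified, because real partners can go unlabeled.

Keep the neurexin construct, collect the cells above the gate, and sequence them as postsynaptic partners.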